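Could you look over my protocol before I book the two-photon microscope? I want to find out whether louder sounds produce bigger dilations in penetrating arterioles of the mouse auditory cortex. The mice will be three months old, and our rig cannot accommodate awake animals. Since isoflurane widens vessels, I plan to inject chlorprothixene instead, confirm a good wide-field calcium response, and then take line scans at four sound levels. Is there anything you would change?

I would change the drug to about 1% isoflurane. Chlorprothixene severely blunts sound-evoked dilation in this region, so you could get a flat loudness curve for pharmacological reasons. Your calcium check would miss that, because the wide-field response stays nearly normal. I can't tell you how much dilation you would typically lose, as the evidence amounts to example recordings.

Labs don't all get the same results with these drugs, so begin with a few mice. Measure resting diameter and the response to your loudest sound in the same arterioles under each drug, on separate days. Add an awake session if you can borrow a suitable rig.

Watch the vaporiser setting, since concentrations above about 1.5% tend to dampen vascular responses. Even at 1%, expect dilation to be larger, later and more widespread than in awake mice. Lengthen your scans accordingly, and don't describe the curve as normal coupling.

Keep chlorprothixene if your pilot shows that it preserves dilation. If both drugs suppress it, pilot another regimen. Otherwise, run the loudness series under isoflurane.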